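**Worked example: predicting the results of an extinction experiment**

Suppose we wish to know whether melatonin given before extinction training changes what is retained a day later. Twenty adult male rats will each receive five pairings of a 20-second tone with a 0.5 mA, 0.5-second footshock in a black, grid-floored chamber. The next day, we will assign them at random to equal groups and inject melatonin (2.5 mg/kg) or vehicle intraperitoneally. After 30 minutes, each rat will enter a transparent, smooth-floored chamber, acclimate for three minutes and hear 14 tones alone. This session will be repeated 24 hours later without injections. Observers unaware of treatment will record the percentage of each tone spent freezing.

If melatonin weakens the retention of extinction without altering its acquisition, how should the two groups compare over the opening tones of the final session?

Tone-freezing assays were developed in rats much like yours. They rely on the animals hearing the cue, moving normally and showing little freezing in the test chamber before it sounds, so the question is whether melatonin disturbs those conditions.

It could conceivably increase freezing to the chamber, through sedation or altered contextual fear. To mislead you, that increase would need to persist into the final session and be comparable to the tone effect. Melatonin is cleared within hours, however, and you test a day after injection. The transparent, smooth-floored chamber also differs markedly from the shock chamber and has never been paired with shock. Baseline freezing should therefore be low in both groups, which you can confirm by scoring the three-minute acclimation period.

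The melatonin group should freeze more than the vehicle group over the opening tones of the final session, despite a similar decline during the previous day's training. Vehicle rats should show some spontaneous recovery but retain much of their extinction, while melatonin rats should rebound further toward their original fear level. The gap will probably narrow over later tones as both groups extinguish again.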